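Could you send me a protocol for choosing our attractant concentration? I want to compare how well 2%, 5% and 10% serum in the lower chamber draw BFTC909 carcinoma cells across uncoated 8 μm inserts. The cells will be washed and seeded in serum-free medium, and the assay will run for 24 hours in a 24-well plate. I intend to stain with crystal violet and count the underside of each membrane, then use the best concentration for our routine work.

Go ahead with the underside count as you propose. That readout misses cells in long carcinoma assays with serum in both chambers, where cells cross and then drop into the lower well, especially under treatments that weaken their anchoring. Your upper medium is serum-free, which suppresses drop-off in BFTC909 cells, so the standard protocol suits your question.

1. Harvest healthy, subconfluent cells. Wash them to remove serum, resuspend them in serum-free medium, and count them. Use one suspension for all conditions so that every insert starts alike.

2. Put 600 μL of medium containing 2%, 5% or 10% serum in each lower well. Include serum-free wells to measure background migration, and prepare three wells per condition.

3. Lower the inserts into place without trapping bubbles. Add the same number of cells to each, for example 30,000 in 200 μL, mixing the suspension between additions.

4. Incubate for 24 hours at 37 °C in 5% CO₂.

5. Remove the upper medium and gently wipe the top of each membrane with a damp cotton swab to clear the cells that have not crossed.

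6. Fix the inserts in methanol for 10 minutes and stain with 0.1% crystal violet for 20 minutes. Rinse in water and let them dry.

7. With the labels concealed, count eight random underside fields per insert at 100×. Average the fields for each insert, and then the inserts for each condition.

8. Perform three independent experiments, and plot the mean underside count against serum concentration, showing each experiment's value.

For your routine work, choose the lowest concentration that consistently gives counts well above the serum-free background while leaving individual cells easy to distinguish.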